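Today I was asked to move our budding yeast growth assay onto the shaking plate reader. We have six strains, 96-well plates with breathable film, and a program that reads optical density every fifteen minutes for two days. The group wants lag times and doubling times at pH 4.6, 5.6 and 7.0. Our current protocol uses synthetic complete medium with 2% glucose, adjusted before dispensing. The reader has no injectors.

The pH I dispense won't be the pH these cells experience. Ammonium uptake releases protons, so all three conditions would slide toward the mid-threes.

Could I just add plenty of buffer? At pH 7, even about 35 mM citrate-phosphate causes a long lag, which I would wrongly blame on pH. Tris at 100 mM slows growth and still fails to hold neutrality. Switching wholly to urea pushes pH upward and can slow growth badly.

The real gain comes from feeding ammonium and urea together. Their effects largely cancel, growth stays normal, and the buffer has little left to do. Here is my plan.

1. For each liter, I'll dissolve 2.5 g ammonium sulfate, 2.5 g urea, 20 g glucose, our amino acid supplement and 1.7 g yeast nitrogen base lacking amino acids and ammonium sulfate.
2. From 1 M stocks of disodium phosphate and citric acid, I'll include 9.4 and 5.3 mL respectively for pH 4.6, 11.6 and 4.2 mL for pH 5.6, and 16.5 and 1.8 mL for pH 7.0. The acidic media would tolerate more, but a fair comparison needs the same low strength throughout.
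3. I'll trim the finished media to target with those stocks and filter them, since autoclaving breaks down urea.
4. I'll run a pilot plate against our usual unbuffered medium, comparing lag, growth rate and final density.
5. I'll pool spare wells to measure supernatant pH at inoculation, halfway and at the end.

I expect to lose a few tenths of a unit, perhaps half a unit from neutral. The evidence covers few strains, and the pH figures come from flasks, so my wells need that check, repeated with new stocks. If lag stretches, I'll cut the buffer. If the neutral wells sink too far, I'll try a slightly higher starting pH or more urea, though neither fix has been tested.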